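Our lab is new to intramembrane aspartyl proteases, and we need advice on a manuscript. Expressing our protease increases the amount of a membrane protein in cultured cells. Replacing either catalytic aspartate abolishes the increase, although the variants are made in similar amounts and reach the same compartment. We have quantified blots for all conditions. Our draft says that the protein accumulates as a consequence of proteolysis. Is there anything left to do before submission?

For now, write only that the increase requires both aspartates. An active site can protect a protein by holding it uncleaved, and either replacement could break that hold. Your two variants may therefore agree for a reason unrelated to proteolysis. The frequency of this problem is unknown, so test your own pair.

First, disable the enzyme without touching those residues. Screen PAL-motif substitutions for one that is made and localized normally but cannot cut an established substrate.

Next, repeat your comparison with that variant and an active control altered beside an aspartate. Subtract the vector level from every normalized value, then express each variant's increase as a fraction of the wild-type increase, with uncertainty.

Alongside this, measure association by co-immunoprecipitation, adjusting for how much target each sample yields.

Keep your claim if all inactive variants still associate but produce no increase. Withdraw it if any gives essentially the full increase. Propose protective binding if only the PAL variant, among the inactive ones, keeps both association and effect. Should all three lose both, describe the mechanism as unresolved.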